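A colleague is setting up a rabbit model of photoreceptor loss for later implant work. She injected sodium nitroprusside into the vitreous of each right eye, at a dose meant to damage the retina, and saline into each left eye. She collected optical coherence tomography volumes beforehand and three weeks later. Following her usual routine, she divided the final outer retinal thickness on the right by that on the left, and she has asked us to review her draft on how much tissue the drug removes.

Every saline eye here belongs to an animal that received nitroprusside. In ground squirrels, damaging doses can also injure the opposite eye. The evidence is thin and may not extend to rabbits, but her ratio depends on that eye being unharmed. If the right eye loses 50% and the left 20%, she will report about 38%. Equal losses would read as no effect.

She should reopen the earlier scans and calculate each eye's loss as 1 − final thickness/baseline thickness at several registered locations. A masked grader should record outer band integrity and lesion extent and count affected eyes on both sides, since averages can hide patchy damage.

She also needs matched rabbits given saline in both eyes, ideally randomized alongside her next treated group. With the animal as the unit, the drug effect is mean loss in nitroprusside eyes minus mean loss in those controls. Comparing her left eyes with the same controls tests for injury there. Subtracting the left eye's change from the right's could remove real drug damage.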